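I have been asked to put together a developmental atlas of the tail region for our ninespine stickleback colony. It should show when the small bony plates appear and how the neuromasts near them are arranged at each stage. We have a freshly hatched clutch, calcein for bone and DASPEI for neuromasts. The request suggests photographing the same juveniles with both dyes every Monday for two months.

I need two groups, because restaining sticklebacks with DASPEI reportedly makes labelling unreliable, and my atlas could show unlabelled organs as absent. One group will get only calcein each Monday, giving plate histories. From the other I will take fresh fish weekly, stain with calcein, apply DASPEI a day or two later, photograph them and retire them. Ordering these by plate count gives an inferred neuromast sequence. The evidence is thin, varies between labs and may not apply to ninespines, so I will also compare spare fish restained throughout with stage-matched siblings stained once.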